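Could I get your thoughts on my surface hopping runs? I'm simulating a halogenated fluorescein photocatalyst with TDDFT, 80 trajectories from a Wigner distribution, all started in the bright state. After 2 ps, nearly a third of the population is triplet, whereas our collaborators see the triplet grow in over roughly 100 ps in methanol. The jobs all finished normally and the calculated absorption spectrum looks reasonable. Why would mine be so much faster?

My first suspect is the singlet–triplet gaps, especially if you ran without methanol. Your result implies about 5 ps, twenty times too fast, and a shift of 0.1 to 0.2 eV in a higher triplet could do that while leaving the absorption spectrum intact. Sampling error with 80 trajectories is only about five percentage points.

I'd work through these:

1. Check the state ordering and protonation state. Hydrogen bonding raises oxygen nπ* states, so without it they can sit near S1 and open a strongly coupled channel. TDDFT can also place charge-transfer and carbon–halogen σ* states too low. Inspect transition orbitals at ten or so hop geometries, then recalculate with a few explicit methanols plus a continuum, and separately with a range-separated functional or SCS-ADC(2). If the accepting triplet moves away, rerun with QM/MM or the better functional.

   If the xanthene core carries iodine, add roots until its lone-pair nπ* states appear. They couple strongly to ππ* states, and their charge-transfer character means B3LYP can put them about 1 eV too low, exaggerating the mixing. The effect on crossing times is uncertain, so if yours are misplaced, try a small batch with M06-2X or Tamm–Dancoff BHLYP, including these and the C–I σ* states.

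2. Check the hopping and population analysis. Compare spin populations from the active states with those from the amplitudes. If they disagree, check decoherence (0.1 hartree is the usual energy-based parameter). Use local diabatization with steps of about 0.5 fs, and hop in the spin-mixed basis, transforming back for analysis.

3. Look for excess energy. Wigner zero-point energy can leak into soft modes and carbon–halogen stretches, with nothing to cool an isolated molecule. If hops coincide with unusually stretched bonds, compare with a small batch sampled classically at 300 K, and match your excitation window to the pump.

Before rerunning, look at the curve's shape. An early burst followed by a plateau suggests crossing before relaxation and shouldn't be extrapolated, whereas steady growth suggests a persistently open channel. Ask whether your collaborators can exclude a prompt triplet component.

If the process really takes 100 ps, expect only one or two of your trajectories to cross within 2 ps. Golden-rule rates from relaxed S1 with Herzberg–Teller terms, or longer runs on a vibronic coupling model, would then be the better tools.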